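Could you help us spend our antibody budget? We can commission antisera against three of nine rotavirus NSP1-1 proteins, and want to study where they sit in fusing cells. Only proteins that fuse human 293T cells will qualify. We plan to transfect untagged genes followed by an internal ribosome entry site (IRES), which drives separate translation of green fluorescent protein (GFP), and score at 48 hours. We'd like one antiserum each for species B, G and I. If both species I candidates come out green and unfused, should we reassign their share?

Hold that share. Two species I NSP1-1 proteins do fuse 293T cells, weakly, at 18 hours when expressed alone, yet show no fusion from IRES-GFP constructs at about 48 hours. Your screen could exclude the very group you want represented.

Clear positives qualify immediately. For each negative, transfect equal amounts of the reporter plasmid and the untagged gene alone in the same backbone. Fix separate wells at 18 and 48 hours, and stain nuclei and F-actin to identify multinucleate cells. Include empty vector, a GFP plasmid and a known fusion protein, which must work before any negative counts.

"Can we be certain that taking out the reporter will bring fusion back?"

No. Expression alone with early scoring works for those two proteins, but yours may differ, and removing the reporter may not be the part that helps. That is why you test both times. If neither format fuses despite good controls, try monkey Cos7 cells and check expression. Order the antiserum if either format fuses your 293T cells.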